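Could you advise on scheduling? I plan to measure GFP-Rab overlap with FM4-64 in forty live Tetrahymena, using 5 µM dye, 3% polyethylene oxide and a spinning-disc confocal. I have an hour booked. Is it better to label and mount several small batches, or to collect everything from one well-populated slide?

A single slide leaves living specimens under constraint for the whole session, and what they do about it ends up in your data. Sequencing has this trouble too: cells being separated from tissue make stress transcripts, even on ice, which then look native.

In mounted Tetrahymena, apparent multivesicular phagosomes can arise, perhaps through stress, and more cells have them as time passes, particularly in your polymer. They accumulate FM4-64. Should they hold half the dye and none of your Rab, the dye's overlap score would halve, making the Rab seem less endosomal.

Use small batches and image promptly, letting a pilot slide tell you when to discard each mount. Even then, focus through every cell in the dye channel with GFP hidden, and capture only those with few or no large, vesicle-filled bodies.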